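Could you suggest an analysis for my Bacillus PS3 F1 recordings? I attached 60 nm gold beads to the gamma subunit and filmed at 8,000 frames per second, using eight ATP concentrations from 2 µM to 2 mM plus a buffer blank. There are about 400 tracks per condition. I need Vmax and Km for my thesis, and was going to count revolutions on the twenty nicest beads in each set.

Analyze every single-bead track. Tidy circles can be a slow minority, depressing Vmax despite a convincing fit and ordinary Km. Counting revolutions on fuzzy tracks misses turns, so let spectra both choose and time your beads.

Take the power spectrum of x + iy, calling the motor's direction F and its opposite R. Above drift frequencies, require sum(F − R)/sum(F + R) of at least 0.15, tightening until almost no blanks pass. Fit a Gaussian to F − R during spinning. Its center gives revolutions per second. Average those by concentration, then fit your curve.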